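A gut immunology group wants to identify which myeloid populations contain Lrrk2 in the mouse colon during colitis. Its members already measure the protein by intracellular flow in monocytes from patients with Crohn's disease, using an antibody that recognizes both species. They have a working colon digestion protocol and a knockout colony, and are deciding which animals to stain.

A cell's fluorescence is approximately F = B + kN, where B is autofluorescence plus nonspecific staining, N is Lrrk2 abundance and k is signal per molecule. Knockouts supply B. Two populations resolve only when kN is large enough relative to the variation in B.

Cultured mouse macrophages have about a fifth of the human N. Background need not fall with it, so a comfortable human shift can disappear in wild-type mice. Swapping one good clone for another may barely change k.

The remaining term to raise is N. The group should therefore order BAC transgenics expressing extra unmutated mouse Lrrk2 from its native promoter (JAX 012466), whose macrophages approach human abundance. After titrating on transgenic and knockout spleen, they should process both genotypes together and calculate, for each colonic population:

Specific signal = transgenic median − knockout median.

This quantity describes overexpressing cells, whose behavior in colitis may differ. Applying the approach to colon is an extrapolation, so a pilot should confirm separation and include nontransgenic littermates to test endogenous detection. Immunoblotting sorted cells can address native abundance.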